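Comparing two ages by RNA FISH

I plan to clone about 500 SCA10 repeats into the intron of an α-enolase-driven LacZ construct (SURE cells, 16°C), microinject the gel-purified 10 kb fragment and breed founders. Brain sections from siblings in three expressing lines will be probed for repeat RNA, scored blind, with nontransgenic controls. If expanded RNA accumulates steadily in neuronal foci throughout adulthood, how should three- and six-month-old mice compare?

Standard cloning and transgenesis assume that an insert is copied faithfully, which a 2.5 kb tandem repeat does not guarantee. Contraction is most likely in bacteria, but SURE cells and growth at 16°C reduce it, and a major loss would visibly shorten the 10 kb fragment. Changes after integration remain possible, and LacZ expression would not reveal them, so sizing the repeat in founders and offspring is sensible. To erase or reverse an age trend, however, large contractions would have to remove the expansion from all three lines or fall mainly in the older siblings. Neither is likely.

FISH scoring also assumes a low background, as in cultured cells, whereas brain accumulates fluorescent lipofuscin with age. At six months this should be modest, and its cytoplasmic location, broad emission and presence in age-matched nontransgenic controls distinguish it from probe signal.

Given steady accumulation, six-month-old mice should show more repeat RNA in foci than their three-month-old siblings, seen as more numerous, larger or brighter foci, and more positive neurons unless that fraction is already near its ceiling. Nontransgenic sections should be essentially negative. The comparison belongs within each line, since integration site and copy number will affect absolute levels, and the increase need not be exactly twofold.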